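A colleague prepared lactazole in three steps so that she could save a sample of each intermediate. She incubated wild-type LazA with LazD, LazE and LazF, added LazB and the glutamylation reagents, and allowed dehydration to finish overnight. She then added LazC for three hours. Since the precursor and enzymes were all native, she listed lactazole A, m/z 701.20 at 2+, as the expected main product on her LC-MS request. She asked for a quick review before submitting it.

The expected main product should be changed to Dha4-lactazole, at m/z 692.20. Native components do not guarantee the native dehydration pattern. Five serines remain after azole formation, and the dehydratase can convert them all when LazC is withheld. That includes Ser4, which normally survives, probably because ring closure occurs before it reacts. This explanation is inferred from endpoints rather than measured rates.

Her saved samples offer a direct check. The dehydration step should remove about 90 Da, compared with 72 Da for the native pattern. Subtracting the leader amide and 18.011 Da from the dehydrated precursor then gives the neutral macrocycle mass.

The request should cover 692.20, 701.20 and 710.21, with windows of about 0.1 m/z, and include MS/MS to locate the extra dehydration. Native product should be minor. The heaviest ion would be expected to dominate had she added LazB and LazC together after azole formation.

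For lactazole A itself, she should start with all the enzymes together and confirm the product against an authentic standard.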